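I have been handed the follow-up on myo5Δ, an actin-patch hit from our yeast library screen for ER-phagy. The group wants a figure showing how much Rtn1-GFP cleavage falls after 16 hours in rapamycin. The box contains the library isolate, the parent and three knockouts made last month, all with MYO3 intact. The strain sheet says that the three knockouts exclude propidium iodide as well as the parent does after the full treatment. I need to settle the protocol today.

I should look first at whether fresh knockouts survive to the endpoint, and the sheet says that these do. That settles it in favor of the ordinary overnight assay.

I would worry if my only evidence were a library strain that looked healthier than its missing gene should allow. Such stocks can pick up suppressors during passage. That is the likely reason a collection end3Δ can tolerate rapamycin while a remake dies, and it would push me toward acute depletion and three-hour imaging. Here the viability information comes from new strains given the whole treatment. Their health also makes sense, since Myo3 still supplies type I myosin activity.

I will treat the parent and all three knockouts with 200 ng/mL rapamycin, collect samples at zero and 16 hours, and blot for GFP. For each lane I will divide free GFP by the sum of free and fused GFP, then normalize to the treated parent. GFP-Atg8 cleavage in parallel strains will tell me whether any defect is selective. I can start the cultures tonight.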